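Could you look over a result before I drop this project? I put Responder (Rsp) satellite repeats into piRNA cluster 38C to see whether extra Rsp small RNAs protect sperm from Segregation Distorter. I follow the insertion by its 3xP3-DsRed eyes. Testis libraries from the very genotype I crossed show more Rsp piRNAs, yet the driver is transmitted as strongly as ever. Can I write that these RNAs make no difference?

Not yet. The marker's strong promoter may leave cluster RNAs countable but inactive. Evidence for this is thin, so check directly. Excise DsRed with Cre if it has loxP flanks, then cross Cre out. Otherwise, edit it out. Confirm by PCR that the repeats remain, and remeasure RNAs and drive alongside matched marked and parental chromosomes. Also raise the RNAs from native Rsp, counting Kipferl knockout only if replicated sequencing shows a small RNA rise in your assayed genotype's testes. If both changes weaken drive, the marker probably masked protection.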